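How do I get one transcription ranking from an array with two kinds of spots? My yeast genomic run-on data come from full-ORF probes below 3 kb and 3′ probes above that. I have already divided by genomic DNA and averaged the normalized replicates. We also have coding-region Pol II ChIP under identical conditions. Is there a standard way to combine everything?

The usual move is to rescale one probe group until it meets the other, accepting the remaining slope as biology. That overrates short genes, because normalized run-on drops with ORF length faster than ChIP does, even within a probe group. Treat that extra drop as technical, since ChIP involves no run-on labeling.

Take log2 of each assay and standardize over genes present in both, noting the run-on log2 mean and standard deviation (SD). Now fit four lowess curves of z-score against length, one per assay on each side of 3 kb. Try a 20% span and broaden it if needed.

For each gene, read its group's curves at its length and take b = run-on curve − ChIP curve. Its corrected log2 rate is (run-on z − b) × SD + mean. Back-transform and sort, then verify that the slope resembles ChIP's and no extra step remains.

This trusts ChIP's trend and rests on a single yeast platform. Gauge your own fold distortion with 2^(b × SD), and leave the data alone if the curves already match.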